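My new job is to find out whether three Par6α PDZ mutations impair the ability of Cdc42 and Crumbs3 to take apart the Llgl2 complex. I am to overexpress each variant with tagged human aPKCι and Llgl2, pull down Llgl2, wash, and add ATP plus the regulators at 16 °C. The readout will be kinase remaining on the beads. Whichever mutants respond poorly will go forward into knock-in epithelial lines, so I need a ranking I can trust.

The beads go straight from nucleotide-free washes into ATP. Handled that way, the wild-type complex loses most of its kinase within a few minutes, even without regulators. A mutant that cannot respond to Cdc42 or Crumbs3 could look perfectly normal.

I need to load with ADP first. That leaves little release with ATP alone, while ATP plus the regulators still takes it to completion. My best guess at the reason is that isolation strips out ADP whose slow departure the regulators normally hasten. Added ADP could also just inhibit the kinase while the regulators loosen the complex separately, so I won't call any mutant a nucleotide exchange mutant.

I'll start with wild type:

1. Split one bead preparation three ways. One part gets a mock preload, one gets 10 μM ADP with 10 mM MgCl₂, and one gets its ADP only when ATP goes in. Match final ADP and ATP in the last two.
2. Add 100 μM ATP to each, with or without 1.4 μM Cdc42 Q61L, 100 μM GTPγS and 100 μM Crumbs3 C-terminal peptide.
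3. Hold at 16 °C. Measure bound aPKCι relative to Llgl2 at the start, 2.5 minutes and 15 minutes.

If simultaneous ADP does as well as preloading, I'll suspect simple competition with ATP. If neither slows release, I'll try loading longer until ATP-only release stops falling, dropping later nucleotide-free washes and titrating ADP against ATP, though those fixes are unproven. After that I'd look for other causes, such as a lost partner.

Can I count on this working for the mutants? No. A mutation might change how the complex stalls, so each needs its own ATP-only control.

If only preloading holds wild type together and the regulators restore release, I'll preload the whole panel and rank mutants by the extra release the regulators produce.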